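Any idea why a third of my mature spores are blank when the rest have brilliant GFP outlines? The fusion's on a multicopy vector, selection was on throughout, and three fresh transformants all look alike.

The likeliest cause is the multicopy vector itself. Plasmid-borne fusions can leave many spores dark even when nearly all still carry the resistance marker. Resistance only shows that the spore inherited the marker, whereas an outline needs the mother cell to make the fusion and the protein to mature, assemble and stay attached. Uneven copy number or partitioning may be responsible, but the mechanism is uncertain. Outright plasmid loss can contribute too, since resistance protein lingers and neighbors can inactivate some antibiotics. Three matching transformants fit a property of the vector rather than a bad clone.

The best fix is to integrate a single copy under its native promoter and ribosome binding site, at amyE if this is B. subtilis. Expect dimmer but much more uniform outlines, and score that strain before treating the blanks as natural variation.

To narrow down the cause while you build that:

1. Compare phase and fluorescence images with wild-type spores at a longer exposure. Faint rings on the blanks suggest low expression, and brilliant neighbors can easily hide them under automatic scaling. Pick a few hundred phase-bright spores first, then score their fluorescence.
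2. Heat some spores from the same batch at 80 °C for 20 minutes, plate without antibiotic, and patch 100 colonies onto selective agar. Roughly a third being sensitive strongly supports plasmid loss. Nearly all may well be resistant, which means marker loss doesn't explain the blanks but doesn't clear the vector.
3. Run PCR across the fusion on about ten resistant colonies. Short or missing products indicate deletions, another possible cause, especially with rolling-circle vectors. Integration usually solves that too.
4. Image sporulating cells before the mother cells lyse. Entirely dark mother cells around phase-bright forespores point to plasmid or expression problems. Green mother cells with clumps but no ring suggest that excess fusion is aggregating, which calls for lower expression or a different linker or tag position. Rings on nearly all forespores suggest the label is lost later.

If you need multicopy brightness, a more stable theta-replicating vector, fresh antibiotic and minimal growth before sporulation can reduce plasmid loss, but expect some blanks to remain. For an experiment that can't wait, sort the bright spores or analyze only those and report the labeled fraction, bearing in mind that their offspring will probably be mixed again.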